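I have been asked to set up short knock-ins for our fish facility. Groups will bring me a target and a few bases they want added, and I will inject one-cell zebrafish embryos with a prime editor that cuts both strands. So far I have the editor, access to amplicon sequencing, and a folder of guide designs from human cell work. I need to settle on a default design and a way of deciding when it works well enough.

I should make a pegRNA with a short homology arm the default. Reading on from the scaffold, it needs roughly 13 nt of homology template, the reverse-complemented insert, and 10–13 nt of primer-binding site. The arm probably pins down the far junction by annealing. An armless springRNA leaves that junction to error-prone end joining, so I would expect only a fraction as many exact insertions.

I won't count on an abasic spacer to close the gap. It limits scaffold read-through and helps in human cells, but in embryos the products it prevents do not detectably reappear as correct alleles.

That affects my reporting too. Exact reads divided by edited reads, or precision, improves whenever faulty edits disappear. Exact reads divided by all reads, or yield, tells people how much of their allele they have, so yield will decide which guide goes forward.

Since only a few loci support these expectations, each new target gets a pilot of about ten separately sequenced embryos, injected with end-protected guides and kept at 32°C.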